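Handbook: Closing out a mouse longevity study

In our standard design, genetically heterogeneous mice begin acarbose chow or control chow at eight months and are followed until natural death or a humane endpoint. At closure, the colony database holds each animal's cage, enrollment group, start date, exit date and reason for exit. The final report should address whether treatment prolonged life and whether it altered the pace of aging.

The customary analysis fits h(t) = a·exp(bt) and calls a significantly smaller b slower aging. However, these Gompertz parameters offset one another, and their shares of a benefit can change sharply between cohorts while the hazard ratio holds steady.

1. Assign no label from one cohort, because even narrow intervals exclude variation between cohorts.
2. Headline the Cox hazard ratio and survival curves, which do not depend on the split.
3. Fit both parameters per arm from the diet switch, since earlier deaths cannot reflect treatment. Tabulate a and doubling time, ln(2)/b, with intervals.
4. Overlay the fits on Kaplan–Meier curves, then refit with delayed entry and with the oldest survivors censored, because extreme deaths can steer the slope. Opposing shifts in a and b suggest compensation.
5. Fit an independent cohort separately, since only replication tests stability. For the slope effect and then the log baseline effect, compute z = (effect₁ − effect₂)/√(SE₁² + SE₂²).
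6. Classify only if direction and size recur. Call a parameter unchanged only if its effect intervals hug zero, because nonsignificance may reflect imprecision.

These precautions rest on limited female mouse data and are not validated rules.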